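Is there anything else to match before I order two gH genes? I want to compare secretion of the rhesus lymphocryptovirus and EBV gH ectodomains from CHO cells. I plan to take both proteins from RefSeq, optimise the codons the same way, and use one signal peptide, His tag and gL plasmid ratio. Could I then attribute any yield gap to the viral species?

Not on that basis. Check the source of your rhesus sequence first. Translate the design, align it with gH from PX501811, and read the residues around 614, using full-length numbering. PX501811 is an infectious clone of the same strain as RefSeq NC_006146.1, but where it has four residues, including a cysteine, RefSeq has five different ones. Codon optimisation will preserve that difference, and the vendor's quality check will only confirm that you received what you ordered.

It matters because RefSeq gH reportedly expresses much worse than the clone's gH from mammalian constructs. You could end up attributing a peculiarity of one database record to a whole species. The altered stretch is the probable reason, though that hasn't been proved. How far the problem carries across cell lines and soluble forms is also unsettled, so don't count on a CHO ectodomain escaping it.

Keep your matched design, without assuming that the two yields should come out equal. Order the rhesus gene from PX501811 and report the accession alongside your result.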